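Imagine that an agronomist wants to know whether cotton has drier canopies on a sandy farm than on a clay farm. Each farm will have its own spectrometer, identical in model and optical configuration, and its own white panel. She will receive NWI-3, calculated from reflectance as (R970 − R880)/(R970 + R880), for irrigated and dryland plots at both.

Why isn't comparing the farm averages enough?

Each farm has its own instrument, so any instrument difference would look like a farm difference. In wheat, configurations with different mirrors and gratings give offset NWI-3, which a white panel can't be counted on to remove. Whether matching units disagree, or do so over cotton, isn't established, so she should check hers.

How should she check?

She should read the same wet and dry plots simultaneously with both units, keeping each one's usual panel, height, field of view and processing. She then judges the paired differences against the farm effect she hopes to detect. Correlation alone doesn't show agreement.

What should she do with the result?

Negligible differences allow pooling. For systematic ones that matter, she first tries a mean adjustment, or a fitted line if they change with the index. She verifies it on separate plots, preferably another day, and carries forward the remaining error. With large, erratic differences or no pairs, she compares only within farms and reports the farm contrast as confounded.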